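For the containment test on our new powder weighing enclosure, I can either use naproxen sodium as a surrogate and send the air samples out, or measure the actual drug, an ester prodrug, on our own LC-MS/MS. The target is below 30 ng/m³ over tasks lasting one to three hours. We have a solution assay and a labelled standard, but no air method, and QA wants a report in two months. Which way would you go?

I'd use naproxen sodium. Two months is tight for validating an air method, especially for an ester that could degrade during sampling, and a surrogate is safer in an unproven enclosure.

Book an accredited lab now and ask for a quantitation limit of 0.2 ng per filter or better. One hour at 2 L/min collects only 3.6 ng at your target. Follow the ISPE containment guide, with at least three runs of realistic weighing and cleaning, personal and static samples, backgrounds and blanks. Agree the acceptance criteria with QA first, and keep the bulk naproxen well away from the samplers.

Measure the actual drug if QA requires it or it's much dustier. In that case, first check recovery from spiked filters after three hours of airflow, monitoring the hydrolysis product too.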